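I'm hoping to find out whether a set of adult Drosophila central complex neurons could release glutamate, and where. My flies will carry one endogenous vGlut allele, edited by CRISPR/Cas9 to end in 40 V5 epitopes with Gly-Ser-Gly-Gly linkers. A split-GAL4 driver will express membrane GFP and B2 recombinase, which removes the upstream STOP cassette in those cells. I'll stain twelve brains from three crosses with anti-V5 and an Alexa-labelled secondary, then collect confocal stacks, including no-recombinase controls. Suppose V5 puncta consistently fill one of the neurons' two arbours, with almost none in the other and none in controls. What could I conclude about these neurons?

I'll start with what has to happen for V5 to appear. B2 removes the STOP cassette, but transcription still depends on the native vGlut locus. The driver therefore only permits labelling, and a neuron that doesn't express vGlut should stay dark even after excision. The blank no-recombinase controls make cassette leakage and nonspecific antibody binding poor explanations for the puncta.

Could the signal belong to other cells? Excision is permanent, so transient driver activity during development could label neurons that no longer express GFP. To mislead me, though, their terminals would have to follow one GFP arbour closely in brain after brain. That seems unlikely with a restricted split-GAL4, and I can check in single optical sections that the puncta lie within GFP-labelled boutons.

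I also wonder whether forty epitopes could misdirect the transporter. It is a large addition, but the protein is made from one allele under native control. If trafficking were badly disrupted, I'd expect retention in cell bodies or signal scattered through both arbours. Reproducible puncta confined to one arbour are what normal synaptic vesicle sorting predicts, and a tag is unlikely to create that pattern by accident. The many epitopes do amplify the signal, so I wouldn't read brightness as a measure of release strength.

I would conclude that these neurons express vGlut and are very likely glutamatergic, with the V5-rich arbour being their presynaptic compartment and main site of potential glutamate release. The other arbour is probably mainly dendritic. That answers whether and where they could release glutamate, although it doesn't measure release itself, exclude a co-transmitter or show whether their targets are excited or inhibited.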